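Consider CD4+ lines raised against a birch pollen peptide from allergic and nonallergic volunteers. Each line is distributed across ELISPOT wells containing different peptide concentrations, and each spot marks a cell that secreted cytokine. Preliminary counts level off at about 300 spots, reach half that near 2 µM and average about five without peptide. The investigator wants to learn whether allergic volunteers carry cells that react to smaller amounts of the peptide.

Titrate to about 10 pM and compare the lowest concentrations that remain above background. The reason follows from how spots add up.

Suppose a fraction f of responders has midpoint K1 and the remainder has a much higher midpoint K2. With maximum M and unit slopes, the excess count at concentration C is

S = M × [f × C/(C + K1) + (1 − f) × C/(C + K2)].

Near the overall midpoint, the sensitive cells are saturated. Setting S = M/2 gives EC50 ≈ K2 × (1 − 2f) for small f. K1 has dropped out, so EC50 says almost nothing about how sensitive the minority is.

At very low doses, the first term dominates. If detection takes T excess spots and Mf comfortably exceeds T, the endpoint is approximately K1 × T/(Mf − T). Without the minority, it is K2 × T/(M − T).

For illustration, take M = 300, T = 5, f = 0.05, K1 = 0.5 nM and K2 = 2 µM. The minority moves EC50 only to 1.8 µM, but moves the endpoint from about 34 nM to 0.25 nM.

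The procedure follows from these expressions.

1. Match expansion and specific-cell frequency, which can affect f and M.
2. Use half-log dilutions around the midpoint and tenfold dilutions below 10 nM, extending the range if pilots stay positive.
3. Make Mf detectable, starting with duplicate wells of 30,000 cells and several peptide-free wells.
4. Fix T beforehand by requiring raw counts of twice background, about five excess spots and positive preceding doses.
5. Rank endpoints in a Mann–Whitney test, tying those positive at the floor. Inspect raw curves and report EC50 secondarily.
6. Because endpoints vary roughly as T/M, verify comparable backgrounds and a tail that persists in S/M.
7. Repeat some lines and, if feasible, titrate tetramer to its last concentration staining twice the control.

Experimental support is sparse, so these checks matter. For clones or parallel shifts, EC50 suffices.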